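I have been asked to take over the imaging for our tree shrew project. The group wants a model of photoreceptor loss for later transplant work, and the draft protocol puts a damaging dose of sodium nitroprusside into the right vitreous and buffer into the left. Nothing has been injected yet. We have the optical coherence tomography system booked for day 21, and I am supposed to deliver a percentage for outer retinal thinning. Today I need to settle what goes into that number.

The natural first move is to divide right-eye thickness by left-eye thickness and call the shortfall the drug effect. But that assumes the left eye stays healthy, and in ground squirrels nitroprusside can damage the opposite eye too. The evidence is slim, the mechanism is unknown, and I don't know whether tree shrews behave similarly. My design has to find out.

If the right eye loses a fraction t and the left loses c, equal starting thicknesses give an apparent loss of 1 − (1 − t)/(1 − c). Should each lose a third, I would report zero and we might abandon a working model. Subtracting the left eye's change over time would cancel real damage as well. Leaving it uninjected would not guarantee its safety either.

So my two essential requests are baseline scans and animals that never receive the drug.

First, I will randomize animals between the drafted treatment and buffer in both eyes, balancing age and time of year. I should budget for some nonresponders.

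Next, I will book volume scans of both eyes before dosing and on days 1, 3, 7, 14 and 21. I plan to read thinning from day 14 onward, after checking that early distortion has cleared, since that timing is borrowed from squirrels.

Lesions may be patchy, so I need several registered locations per eye. A colleague working from coded files can score thickness, outer band integrity and lesion area.

For every eye, I will compute 1 − later thickness/baseline thickness. My headline number will be the mean for drug-injected eyes minus the mean for buffer-only animals, with one value per animal.

Finally, I will run that comparison for the treated animals' left eyes and count how many show lesions. The transplant team needs that answer before calling those eyes normal.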